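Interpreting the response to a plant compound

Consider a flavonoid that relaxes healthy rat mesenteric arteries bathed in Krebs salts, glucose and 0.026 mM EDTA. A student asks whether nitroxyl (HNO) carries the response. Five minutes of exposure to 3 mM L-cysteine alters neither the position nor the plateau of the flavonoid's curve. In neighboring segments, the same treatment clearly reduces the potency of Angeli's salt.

Check first that cysteine inhibited the known HNO donor. It can fail to do so in chelator-free Krebs, which makes overlapping curves uninformative. Here the bath contains EDTA and Angeli's salt was inhibited, so the ordinary interpretation applies. For each agent, subtract the pEC50 with cysteine from the control pEC50, and report this difference and the change in maximum with confidence intervals. Because the flavonoid lost neither potency nor maximal effect, the result argues against extracellular HNO as its mediator. The student does not need to repeat the experiment.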